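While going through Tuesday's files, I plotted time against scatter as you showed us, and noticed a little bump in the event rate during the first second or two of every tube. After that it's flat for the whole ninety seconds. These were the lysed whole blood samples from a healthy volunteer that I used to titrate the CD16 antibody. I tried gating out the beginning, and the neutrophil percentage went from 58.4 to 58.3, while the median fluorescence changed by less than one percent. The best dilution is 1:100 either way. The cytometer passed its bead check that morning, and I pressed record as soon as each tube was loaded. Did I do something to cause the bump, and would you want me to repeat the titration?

You didn't do anything wrong, and there's no need to repeat the titration. A brief bump is normal when a tube is first loaded, because many cytometers boost the sample towards the flow cell before settling to the set rate. Pressing record straight away simply captured that moment.

You also did the right check. The rate was flat afterwards, and removing the bump changed neither the numbers meaningfully nor your choice of dilution, so go ahead with 1:100.

Next time, let the event rate settle for about five seconds before recording. For Tuesday's files, just apply the same time gate to every tube and note it with the result.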